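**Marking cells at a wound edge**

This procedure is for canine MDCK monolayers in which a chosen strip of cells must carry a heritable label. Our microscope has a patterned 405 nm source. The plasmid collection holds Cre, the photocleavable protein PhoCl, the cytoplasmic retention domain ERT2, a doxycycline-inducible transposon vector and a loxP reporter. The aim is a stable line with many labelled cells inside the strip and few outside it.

1. **Assemble Cre-PhoCl-ERT2-linker-ERT2.** This choice matters most. Leave full-length Cre's N-terminus free, and separate the anchors with about seven glycine and serine residues. One break then sheds both. Putting PhoCl and ERT2 on each end looks tighter, but can give photoconversion with no recombination in stable, inducible lines. Needing two breaks is one possible cause, and truncation of Cre is another. A lone ERT2 leaks badly.

2. **Integrate, induce and sort into dim and bright green pools.** Expression raises both wanted and background switching, so you need a choice of levels. If you substitute lentivirus, verify that neither repeat was lost.

3. **Introduce the reporter after sorting.** Otherwise the sorting induction could switch it permanently.

4. **Give doxycycline for 24 hours, then wash it out.** Titrate from about 2-10 nM. A small, short-lived supply of enzyme limits the leak that remains.

5. **Illuminate without delay.** The fusion is gone in roughly a day. Begin at 405 nm and 0.5 mW/mm², with three 30-second exposures spaced by four hours. Adjust by red conversion, imaged at once because it fades in minutes. Do not rely on two-photon light at 805-820 nm.

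6. **Count switched cells five to six days later.** Next-day counts can hide leak. Include untreated, light-only, doxycycline-only and doubly treated wells.

7. **Compute (doubly treated − untreated)/(doxycycline-only − untreated).** This compares lit with dark recombination above baseline. Adopt the best ratio that labels enough cells to follow.

8. **Accept the line on reporter switching alone.** Red fluorescence and nuclear entry with tamoxifen do not prove activity. If the reporter stays silent, challenge it with constitutive Cre. Blot nuclear and cytoplasmic fractions for Cre: a nuclear band around 137 kDa means leak, and a smaller one after light means release.

Support for this layout is limited and comes from other cell types, so repeat the calibration for every line and reporter.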